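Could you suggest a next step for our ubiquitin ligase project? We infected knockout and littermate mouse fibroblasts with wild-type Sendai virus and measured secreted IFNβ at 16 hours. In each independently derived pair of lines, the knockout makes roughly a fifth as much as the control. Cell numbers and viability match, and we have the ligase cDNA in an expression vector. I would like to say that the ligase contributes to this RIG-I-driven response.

Your reading is reasonable, and the next step is an ordinary rescue with the same virus.

Wild-type Sendai can mislead when knockout and control make equal interferon, because a partial contribution may stay hidden behind a strong response. Such a result calls for antagonist-deficient strains, unrelated stimuli and separate tests of the signalling branches. Your knockout already makes much less IFNβ, so this virus has exposed the defect and you have no negative result to challenge.

Prepare control cells with empty vector, knockout cells with empty vector, and knockout cells expressing the ligase. Check by immunoblot that the restored protein is near its normal level. Infect all three at your existing dose, include mock-infected wells, and measure IFNβ at 16 hours. Repeat this in your independent lines.

If restoring the ligase restores secretion, report that it contributes to Sendai-induced IFNβ in these fibroblasts. The remaining interferon suggests that some signal travels by a parallel route. If rescue fails, check the construct and look for other differences between the lines before assigning the defect to the ligase.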